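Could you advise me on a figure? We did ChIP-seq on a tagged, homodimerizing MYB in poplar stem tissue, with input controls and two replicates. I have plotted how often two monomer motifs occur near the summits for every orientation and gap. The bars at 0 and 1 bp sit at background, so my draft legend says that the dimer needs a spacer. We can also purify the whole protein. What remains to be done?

Hold that legend. In a closely packed dimer, one half-site can lose its resemblance to the monomer motif, so those flat bars could conceal your most abundant dimeric site.

First, put the whole protein through high-throughput SELEX with long random inserts. Next, build complete dimer matrices from enriched seeds and their single-mismatch neighbors, leaving both halves free. Scan your ChIP peaks and shuffled copies, starting at p = 0.00001. Finally, swap the informative bases in any divergent half of an enriched matrix. If hits collapse on rescanning, that half contributes and your legend needs revising.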